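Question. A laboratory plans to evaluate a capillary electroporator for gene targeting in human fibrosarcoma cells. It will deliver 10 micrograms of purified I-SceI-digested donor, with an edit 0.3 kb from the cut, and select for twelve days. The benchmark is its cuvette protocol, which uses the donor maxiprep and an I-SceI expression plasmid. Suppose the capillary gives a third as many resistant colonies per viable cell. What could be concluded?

Model answer. The two procedures differ in the state of the DNA during entry, as well as in hardware. Colony counts reflect both how much DNA survives and how readily it integrates. Opening a molecule early may favour integration while reducing survival, probably through attack on its ends.

Only the capillary sample bears that risk, and it also lacks the extra plasmid DNA. The comparison may therefore be biased against a perfectly good instrument.

With conventional electroporation of these cells, pre-cut donor already gives about a third of the yield of circular donor cleaved intracellularly, and poorer targeting. Whether this holds in a capillary is unknown, so the shortfall cannot be assigned to the device.

On each instrument, the laboratory should test circular donor with nuclear I-SceI plasmid at 10:13 by mass, pre-cut donor, and uncut donor without nuclease. Empty vector should equalize total DNA, and each condition needs its own plating efficiency. To recover edited clones, it should also move the cut about 1 kb from the edit, since nearby changes are often lost.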